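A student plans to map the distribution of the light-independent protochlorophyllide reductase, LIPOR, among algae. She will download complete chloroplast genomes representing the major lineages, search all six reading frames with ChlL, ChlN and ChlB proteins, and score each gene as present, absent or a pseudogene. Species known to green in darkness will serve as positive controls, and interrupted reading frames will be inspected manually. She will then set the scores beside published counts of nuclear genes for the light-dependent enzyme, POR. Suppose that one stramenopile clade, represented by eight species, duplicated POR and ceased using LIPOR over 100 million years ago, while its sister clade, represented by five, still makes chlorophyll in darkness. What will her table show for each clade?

The table records the state of plastid genes, so the question is whether that tracks LIPOR use. Unused genes can remain intact for a while, but 100 million years without selection is ample for frameshifts, stop codons and deletions to accumulate. Compact stramenopile plastid genomes also tend to shed nonfunctional DNA, making survival of an intact set very unlikely.

A chloroplast survey would miss genes that had moved to the nucleus. To mislead here, however, the relocated genes would have to supply a working enzyme. The eight species have ceased using LIPOR, so there is no such enzyme to overlook. In the five sister species, relocation would require nuclear expression, protein import and loss of the plastid copies. Algal chlL, chlN and chlB are characteristically plastid encoded, and nothing here suggests an exception.

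The positive controls may differ from the surveyed species in their similarity to the queries, and they carry intact genes, so search sensitivity need not be equal. Functional LIPOR subunits are nevertheless conserved enough to be found readily across algae, and searching six frames of complete genomes removes differences in annotation and coverage. The controls do not establish sensitivity to badly decayed remnants, but missing one only changes a score from pseudogene to absent. Both indicate loss of function.

The table should therefore show chlL, chlN and chlB absent from the eight species, possibly with occasional recognizable pseudogenes, beside two or more POR genes wherever the duplicates have been retained and reported. The five sister species should show all three genes present and intact, typically beside a single POR. That contrast will correctly reflect LIPOR loss and retention, although it will not show whether POR duplication preceded or caused the loss.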